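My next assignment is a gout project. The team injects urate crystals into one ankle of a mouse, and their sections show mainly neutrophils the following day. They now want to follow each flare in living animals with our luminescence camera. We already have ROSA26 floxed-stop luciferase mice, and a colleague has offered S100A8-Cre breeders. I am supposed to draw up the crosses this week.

Matching the driver to the dominant cell does not guarantee a visible ankle. In uveitis, S100A8-Cre can miss plentiful neutrophils in live mice, perhaps because skin glows, while the broader LysM-Cre gives contrast. That ranking is tentative and may differ in joints, so I will pilot both.

Because background drifts, I will calculate (injected ankle flux − opposite ankle flux) / flux from a fixed fur patch at every session. I will keep the line that most clearly exceeds baseline and sham values while tracking flow cytometry, which will also supply the neutrophil share.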